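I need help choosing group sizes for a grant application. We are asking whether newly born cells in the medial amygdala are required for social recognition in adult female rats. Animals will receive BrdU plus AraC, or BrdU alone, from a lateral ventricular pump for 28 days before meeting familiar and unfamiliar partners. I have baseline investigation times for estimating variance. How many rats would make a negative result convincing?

No number will do that until you show that the treatment removes those cells. Ventricular AraC appears to spare the medial amygdala, and ventricular BrdU barely labels it, so you could see intact recognition with no way to assess depletion. Those observations are preliminary, so make verification your first aim.

Give both groups intraperitoneal BrdU once a day during infusion, leaving only AraC or vehicle in the pumps. Within the usual 50–200 mg/kg range, pick the smallest dose that provides reliable relative counts without affecting growth. Score the medial amygdala and the anteroventral periventricular nucleus, and calculate each region's depletion as 1 − (mean AraC count ÷ mean vehicle count).

If neither is depleted, revisit dose and delivery. If only the periventricular nucleus is, budget for local infusion and its validation, or change targets. If both are, size the behavioral experiment from your variance and the smallest meaningful deficit, allowing for incomplete depletion. Even then, a deficit after ventricular AraC could arise from other affected regions.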